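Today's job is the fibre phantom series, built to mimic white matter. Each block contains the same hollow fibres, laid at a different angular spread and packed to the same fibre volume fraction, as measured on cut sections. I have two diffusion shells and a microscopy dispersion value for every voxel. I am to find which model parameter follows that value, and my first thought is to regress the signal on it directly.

These data come from changing fibre angles while holding packing fixed. In brain, greater spread often comes with less myelin, so a lone dispersion slope picks up a slight spherical mean shift and reads as axons replaced by extra-axonal space. My blocks all have one volume fraction, which leaves no density trend to inherit.

I will go ahead and regress each shell's mean and anisotropy on dispersion alone, then compare the slopes with simulated changes in each parameter. I expect steady means and declining anisotropy, the signature of orientation dispersion.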